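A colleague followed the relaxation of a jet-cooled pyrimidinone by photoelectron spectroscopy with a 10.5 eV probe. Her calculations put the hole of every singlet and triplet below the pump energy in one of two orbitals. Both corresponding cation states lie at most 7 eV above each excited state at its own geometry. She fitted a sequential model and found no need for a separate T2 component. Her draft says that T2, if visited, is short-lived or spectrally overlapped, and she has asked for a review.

A hasty fit would make the cascade look too fast if one of its intermediates could not be ionized. This happens because the probe mainly removes the excited electron and preserves the hole. When that hole is deep, the matching cation state may be out of reach, and even a slow step drops out of the data. The review should establish whether that can happen here.

First, check that the configurations cover the triplets in their own right. Seeing the singlets would say little about a triplet with no low-lying singlet counterpart. She has calculated both sets, and all the states use the same two hole orbitals.

Second, remove the excited electron from each configuration. This gives one of the two cation states she has already located, with energies evaluated at the appropriate excited-state geometries.

Third, estimate the electron's kinetic energy as the probe energy minus the gap from the excited state to its cation state. Her least favorable case gives 10.5 − 7 = 3.5 eV. This settles the matter, because every state, including T2, has an open channel with several electronvolts to spare. Neither an extreme-ultraviolet run nor a transient absorption measurement is needed to cover an inaccessible state.

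Fourth, finish the ordinary checks on the fit. The delays should cover the few-picosecond range well, and the model should be convolved with the measured instrument response. Separate spectral regions should be fitted to see whether the decay of one band matches the growth of the next, and the residuals should show no systematic trend.

Finally, compare the wording with the evidence. With all channels accessible, rapid emptying and overlapping bands are the appropriate explanations for an intermediate that does not appear separately. Her draft allows both and assigns T2 no lifetime. Her approach is sound, and she should go ahead with it.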